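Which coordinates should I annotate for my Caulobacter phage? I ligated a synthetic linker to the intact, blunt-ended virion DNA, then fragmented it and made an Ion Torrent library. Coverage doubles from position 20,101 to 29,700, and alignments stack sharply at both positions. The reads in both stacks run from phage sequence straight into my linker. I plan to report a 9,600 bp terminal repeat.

Use those coordinates. Ion Torrent stacks can mislead when terminal DNA is lost from the library, because the outermost surviving fragments then pass for the ends of the genome. Your linker, however, was attached before fragmentation, and you can read across its junction with the phage DNA on both sides. The original terminal bases therefore reached your data.

Annotate 20,101 and 29,700 as the repeat boundaries. The length is 29,700 − 20,101 + 1, or 9,600 bp, as you planned. Mention the linker junctions in your methods as the supporting evidence.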